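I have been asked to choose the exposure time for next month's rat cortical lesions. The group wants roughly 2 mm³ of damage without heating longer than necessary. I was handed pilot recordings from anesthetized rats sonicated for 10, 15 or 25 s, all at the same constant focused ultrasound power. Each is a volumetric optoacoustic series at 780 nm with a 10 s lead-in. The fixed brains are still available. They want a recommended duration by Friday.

My recommendation depends on knowing when damage starts and how far it gets. My first thought is to count strongly brightened voxels, but does brightness track damage? The signal is proportional to Grüneisen parameter times absorption times fluence. Warmth lifts it, while coagulation adds scattering that probably cuts off light to the core. A destroyed center could look undertreated, and I would prescribe too long an exposure. I need to find where the climb gets interrupted with the power still on.

First I'll calculate (S − B)/B, using each voxel's lead-in median as B. Voxels that decline from the first heated frames go out as likely limited-view artifacts. Those that peak and then decline stay in.

Next I'll pool voxels into nested shells about 0.3 mm thick. Distance from the focus will be r = √(x² + y² + (z/h)²), with z along the beam and h the focal spot's length over its width. The innermost trace's downturn gives me probable onset.

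Then I'll fit A(1 − exp(−t/τ)) shell by shell, stopping at switch-off so that cooling cannot pose as damage. I'll require a rise above noise, an interruption and R² < 0.95. If breathing disrupts the traces, I'll substitute a minimum derivative below −5% per second, remembering how little evidence supports that rule. Putting the outermost flagged shell's two radii into (4/3)πhr³ gives each rat a volume range.

This signature has had mixed success elsewhere, so I need those brains sectioned to check it and tune both thresholds. I'll also see whether unsonicated cortex stays level and whether nearby vessels might distort the ellipsoid.

Finally, I'll propose the shortest tested duration that runs past the downturn and gives ranges consistent with 2 mm³. Friday's answer will be provisional, because these ranges are broad and may run low, and sections cannot confirm onset timing.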